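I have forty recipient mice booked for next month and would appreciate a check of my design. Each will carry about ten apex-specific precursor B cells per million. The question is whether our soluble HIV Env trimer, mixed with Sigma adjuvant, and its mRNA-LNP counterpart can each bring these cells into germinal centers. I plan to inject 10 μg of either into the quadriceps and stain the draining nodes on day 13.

Move your main protein group to intraperitoneal injection, with the spleen as its readout. Using the quadriceps for everything looks fair, but this formulation can barely prime rare cells there while working well intraperitoneally. That rests on narrow mouse evidence, so retain a few intramuscular protein animals to check the route effect yourself.

Verify precursor frequency in spare spleens and immunize a day after transfer. Combine 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant, mix for 25 minutes or longer, and inject the full volume. The mRNA stays in the thighs, at 10 μg in 100 μL total if your approved limits allow, with inguinal nodes as its readout.

Keep day 13, adding day 8 for early protein responses. Score the donor percentage of germinal center B cells, using antigen and epitope-knockout probes. Before believing any negative, check epitope-specific serum IgG and an intraperitoneal control carrying about 100 precursors per million. Describe differences between arms as differences between complete regimens.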